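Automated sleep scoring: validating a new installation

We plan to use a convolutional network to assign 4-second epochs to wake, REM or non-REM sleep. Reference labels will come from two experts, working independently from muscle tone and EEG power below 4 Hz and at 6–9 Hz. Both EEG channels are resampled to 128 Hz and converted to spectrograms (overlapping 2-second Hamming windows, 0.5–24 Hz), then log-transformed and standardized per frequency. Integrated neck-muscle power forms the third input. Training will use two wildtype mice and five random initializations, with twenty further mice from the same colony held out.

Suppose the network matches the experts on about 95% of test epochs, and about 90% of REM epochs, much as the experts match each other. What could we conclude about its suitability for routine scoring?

Let's start with what conventional rodent scoring relies on. In a healthy mouse, non-REM sleep has strong slow waves, REM has theta with very low muscle tone, and wake has higher muscle tone with little slow activity. Our animals are ordinary wildtype mice, so we have the material those rules were built for.

We might worry that keeping only 0.5–24 Hz discards something essential, since gamma activity does help separate activated states from non-REM sleep. For that loss to matter, though, a substantial share of epochs would have to be ambiguous from delta, theta and muscle tone together. Both bands our experts use lie inside the retained range, the 2-second windows give roughly 0.5 Hz resolution, and muscle power has its own input. Any cost is also already included in our result, which leaves little room for improvement against these labels.

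Next we can ask whether two training mice are enough, given that electrode placement and signal amplitude vary between animals. Log transformation and standardization remove much of the gain difference, and each mouse supplies 21,600 epochs per recorded day. More decisively, we test on twenty separate animals, so a network that had merely learned the quirks of its training mice would have shown it.

Finally, REM occupies only roughly 5–10% of the day, so high overall agreement could conceal poor REM scoring. Our 90% agreement on REM answers the concern about missed epochs. Heavy overcalling is also unlikely when the overall and REM figures both resemble those between experts, and the confusion matrix will show it directly.

We can conclude that the network scores about as well as a second expert and is suitable for routine three-state scoring of wildtype mice from this colony on this recording setup. Mutants, drugs or hardware that change the EEG would need their own comparison with manual scoring.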